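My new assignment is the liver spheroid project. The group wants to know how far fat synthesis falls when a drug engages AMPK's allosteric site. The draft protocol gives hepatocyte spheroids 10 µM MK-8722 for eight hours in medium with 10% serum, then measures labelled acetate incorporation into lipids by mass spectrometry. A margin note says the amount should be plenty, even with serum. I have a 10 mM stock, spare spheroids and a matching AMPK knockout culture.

The concentration will decide what this experiment means. At 10 µM, MK-8722 can hinder mitochondria, raise AMP and switch on AMPK by a second route. I could then credit the allosteric site with too much lipid suppression. The knockout cannot settle this, since it removes both routes. Unmeasured serum binding is no justification for a tenfold excess, and purified-enzyme potency varies too much between assays to guide me.

1. I will expose spheroids to 0.1, 0.3, 1, 2.5 and 10 µM for the full eight hours in our serum-containing medium. I will match DMSO throughout and include vehicle alone, plus phenformin to show energy stress.

2. I will blot for phosphorylated ACC, raptor and AMPK Thr172, along with their total proteins.

3. I will select the lowest concentration with strong ACC and raptor phosphorylation and nearly basal Thr172. This choice matters most. Extra Thr172 signal with little extra substrate signal suggests I have overshot.

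4. Because bound drug can also shelter Thr172 from phosphatases, I will check doubtful doses by oxygen consumption or by energy charge, which is (ATP + 0.5 × ADP)/(ATP + ADP + AMP). Active AMPK may buffer ATP and conceal mild stress, and viable spheroids can still have impaired mitochondria. If doubt remains, I can compare cells expressing wild-type γ1 or AMP-insensitive R299G. Direct effects should survive in the mutant, while AMP-driven ones should shrink.

5. I will run the acetate labelling at the selected dose and compare it with vehicle.

If the spare material runs out, my fallback is 1 µM. I will dilute the stock tenfold in DMSO, then 1:1,000 into medium, leaving 0.1% DMSO. That guideline rests on brief exposures in a few cell types, with little information about serum, so I would report it as unverified in our spheroids.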